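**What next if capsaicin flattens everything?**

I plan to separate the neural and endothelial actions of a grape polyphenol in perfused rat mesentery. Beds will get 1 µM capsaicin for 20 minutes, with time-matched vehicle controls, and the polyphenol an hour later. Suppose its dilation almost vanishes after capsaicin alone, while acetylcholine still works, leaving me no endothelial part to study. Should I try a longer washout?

**Best answer**

Most people would worry about rundown, but your time-matched controls cover that. Look instead at the assumption that the treatment changes only one thing. Connected pathways often shift together, and whatever shifts gets credited to the intended target. Arabidopsis buds repeatedly given iodide to remove peroxide also show more superoxide in their petals, for unknown reasons, so either oxidant could explain a change in cell shape.

Your second variable is endothelial nitric oxide (NO). If the polyphenol uses it, an endothelial action would look neural.

Capsaicin releases CGRP, a peptide that nearly eliminates stimulated NO production within an hour, while prostanoids keep acetylcholine relaxation normal. Waiting is no assured cure, because NO synthase expression falls by three hours.

Instead, test NO in companion beds with 100 nM acetylcholine, under 10 µM indomethacin and 70 mM KCl. Then try the polyphenol in capsaicin-free, phenylephrine-contracted beds with indomethacin, with and without 100 µM nitro-L-arginine for at least 45 minutes. Probe the neural route separately with 300 nM CGRP(8–37).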